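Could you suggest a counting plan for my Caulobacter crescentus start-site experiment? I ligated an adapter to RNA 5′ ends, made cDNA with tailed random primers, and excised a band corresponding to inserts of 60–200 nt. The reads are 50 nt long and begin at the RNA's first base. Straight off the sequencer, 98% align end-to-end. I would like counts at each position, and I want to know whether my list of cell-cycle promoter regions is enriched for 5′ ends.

Your reads already align over their entire length, 98% of them without any processing. That settles the main concern with this kind of library.

Short inserts can survive a gel cut, sometimes making up about half the reads. Sequencing then continues into the 3′ adapter, end-to-end alignment fails, and loci yielding short products are undercounted. Such libraries need trimming or prefix matching, followed by counting by insert length. But reads with more than a few adapter bases would have failed your alignment, so they can account for at most about 2% here. Use the alignments you have, without a rescue stage.

1. Take the genomic position of each read's first base. This is the leftmost aligned coordinate for a plus-strand read and the rightmost for a minus-strand read.

2. Sum reads at each position, keeping the strands apart. If a read fits n locations equally well, add 1/n to each. Make sure your aligner reports all those locations.

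3. Build a second table from uniquely placed reads, so you can see which peaks depend on repeated sequence.

4. Inspect several established start sites. Counts should pile up at the expected base on the expected strand. A consistent offset suggests a coordinate error.

5. Merge overlapping promoter regions and calculate enrichment as (reads starting in the regions / all mapped reads) / (total region length / genome length). Evenly distributed ends give 1.

6. Do the same for non-promoter controls, such as similarly sized windows inside genes. Promoters in general should be rich in 5′ ends, so also compare other promoters before claiming anything specific to the cell cycle.

7. Repeat the comparison with the unique-only table, and report both values. Agreement shows that ambiguous placements are not driving the enrichment.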